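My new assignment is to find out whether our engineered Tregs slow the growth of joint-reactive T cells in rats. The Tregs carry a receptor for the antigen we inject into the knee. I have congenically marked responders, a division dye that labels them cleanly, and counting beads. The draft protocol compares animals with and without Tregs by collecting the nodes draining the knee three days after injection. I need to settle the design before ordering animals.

That lone harvest could reverse my answer. Antigen-specific Tregs seem to keep divided cells in the node, so I might see more responders and more dilution even while division is curbed. I will take draining nodes, spleen and synovium on days 3, 4 and 5, and interpret absolute counts and dye profiles jointly. Extra divided cells confined to the nodes would suggest retention. Fewer, less-divided cells throughout, without added death, would support suppression. The evidence is thin and comes from mice, so I will check those dates in responder-only rats first.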